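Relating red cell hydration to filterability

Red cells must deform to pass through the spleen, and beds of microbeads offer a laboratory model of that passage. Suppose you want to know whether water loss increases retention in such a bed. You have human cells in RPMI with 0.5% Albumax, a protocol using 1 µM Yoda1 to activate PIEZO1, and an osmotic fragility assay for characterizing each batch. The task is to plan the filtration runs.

Schedule the main runs for 6 and 24 hours after dosing. Although this dose dehydrates cells within 30 minutes in saline with 2 mM calcium, it takes about 6 hours to do so detectably in RPMI/Albumax. Filtering after an hour would compare batches of similar water content, and could wrongly suggest that hydration does not matter.

1. Split cells from about four donors between Yoda1 and vehicle at 37 °C. Sample both at 0.5, 3, 6 and 24 hours, expecting overlapping fragility curves at the first two times.
2. Incubate another pair for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4. A shift here shows that the drug is active. If this pair also overlaps, check the stock and assay.
3. Add 10 µL of each suspension to 250 µL portions of graded hypotonic saline. Wait 5 minutes, centrifuge and read the supernatants at 415 nm.
4. Fit four-parameter sigmoids to find C50, the tonicity of half-maximal lysis. Calculate ΔC50 = C50(treated) − C50(vehicle). Dehydration makes this negative.
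5. Verify late shifts by measuring pellet water, (wet mass − dry mass)/dry mass, corrected for trapped medium. Check that potassium loss exceeds sodium gain.
6. Filter cells from the same flasks at the same times, and relate retention to measured hydration. A retention difference that precedes measurable water loss cannot simply be credited to dehydration.

Do not take calcium signals or altered shape as the cue to begin filtering, since both appear within minutes. Water leaves only as potassium loss outpaces sodium gain, and the low calcium in RPMI probably slows this by limiting Gardos channel activation.

These timings rest on sparse evidence, and small earlier changes remain possible. Pilot the schedule with your own cells, particularly if they have not been precultured for a day, and establish it afresh for higher doses, added calcium or PIEZO1 variants.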